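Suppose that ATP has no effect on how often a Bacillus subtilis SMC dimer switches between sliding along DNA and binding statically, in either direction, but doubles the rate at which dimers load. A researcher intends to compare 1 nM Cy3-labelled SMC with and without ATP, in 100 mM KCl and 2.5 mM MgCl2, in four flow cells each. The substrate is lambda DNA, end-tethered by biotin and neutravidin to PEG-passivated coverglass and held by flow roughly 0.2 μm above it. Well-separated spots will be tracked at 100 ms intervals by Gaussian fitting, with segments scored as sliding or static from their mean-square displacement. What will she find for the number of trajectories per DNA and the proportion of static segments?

A dimer contributes to the result by loading onto DNA, appearing as a resolvable spot, and remaining visible long enough to be scored. Loading sets how many trajectories begin, while the two switching rates set how each is divided between sliding and static binding. At steady state, the static fraction is the sliding-to-static rate divided by the sum of both rates, so loading does not enter it.

One other destination for a dimer is the coverglass. Stuck protein, or protein on a stuck stretch of DNA, would be scored as static, and a large background of it would dilute the increase in counts and make the static proportion appear lower with ATP. However, PEG suppresses adsorption, the protein is at only 1 nM, and a height of 0.2 μm is several times the roughly 50 nm length of SMC. Sticking would have to supply a substantial share of accepted tracks to matter, which is unlikely. It is also recognisable, since a spot on suspended DNA shares its transverse fluctuations, whereas a stuck spot does not.

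Dimers can also leave the record by bleaching, dissociating or sliding off the free end, and unlabelled dimers never enter it. These losses reduce counts and may bias the absolute static fraction, but nothing given makes them differ with ATP, so they should cancel in the comparison. Doubled loading could cause spots to overlap or cluster, but well-separated spots on roughly 13 μm of extended DNA imply occupancy low enough for this to be minor.

She should therefore find about twice as many trajectories per DNA with ATP over the same observation time, and essentially the same proportion of static segments. The absolute numbers of static and sliding segments should both roughly double.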